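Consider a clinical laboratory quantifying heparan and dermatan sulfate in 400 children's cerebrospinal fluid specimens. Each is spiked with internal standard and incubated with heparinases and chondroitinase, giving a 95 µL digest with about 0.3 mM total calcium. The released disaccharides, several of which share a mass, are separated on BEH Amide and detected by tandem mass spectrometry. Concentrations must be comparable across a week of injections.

A reagent may serve more than one purpose. EDTA is familiar as an enzyme quencher, so analysts who use heat often leave it out. Here it also preserves the column, whose separation can otherwise fade rapidly. Disaccharides of equal mass then contribute to one another's peaks, and results may read high.

EDTA is added to 2.5 mM, in excess of calcium and magnesium, only when the enzymes have finished using the calcium. For digest volume V and stock concentration C in mM, the addition is 2.5V/(C − 2.5), here 5 µL of 50 mM stock. Specimens, calibrators and blanks are then sealed, heated for 10 minutes at 95 °C, centrifuged, ultrafiltered and diluted twofold with acetonitrile in glass. The membrane should be 30 kDa regenerated cellulose, as polyethersulfone and polypropylene plates can give intense PEG-like backgrounds.

The protection is sparsely documented, and calcium's involvement is inferred. A recurring pooled control shows whether resolution holds. Quantification at around 10 ng/mL remains feasible with EDTA present, so fear of ion suppression does not justify omitting it.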